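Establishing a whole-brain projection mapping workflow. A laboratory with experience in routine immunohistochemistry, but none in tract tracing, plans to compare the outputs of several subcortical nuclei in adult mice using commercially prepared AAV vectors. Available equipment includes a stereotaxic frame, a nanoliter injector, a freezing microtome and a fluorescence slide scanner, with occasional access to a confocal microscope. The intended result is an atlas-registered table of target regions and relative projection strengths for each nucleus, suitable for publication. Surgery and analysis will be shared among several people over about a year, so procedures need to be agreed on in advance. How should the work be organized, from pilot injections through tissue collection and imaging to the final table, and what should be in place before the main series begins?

Take a few pilot brains all the way to a finished table, then fix the protocol before starting the main series. Allow about three months for this.

Use one lot of one vector, such as AAV-hSyn-EGFP, at a few times 10^12 vg/mL. AAV1 labels axons well but can spread retrogradely and, at high titer, transsynaptically, while AAV2 gives smaller injections. Cre-dependent vectors suit small nuclei with a good driver line, and a synaptophysin reporter helps separate terminals from passing fibers. Check coordinates with dye, then test 20 to 50 nL in two or three mice per nucleus, injecting over five minutes and waiting ten before withdrawal.

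Perfuse at a fixed survival of three or four weeks with 4% paraformaldehyde, postfix overnight and sink in 30% sucrose. Notch one hemisphere, cut 50 µm coronal sections into three series, and store two in cryoprotectant. Stain the third for GFP with DAPI and scan at 10x with fixed settings, adding a short exposure so the injection site is unsaturated. Save the confocal for confirming boutons.

Register to the Allen CCFv3 with ABBA and segment axons in QuPath, or use the QUINT workflow. Validate segmentation against hand annotation and an uninjected brain. For each region, report labeled area fraction and share of total labeling, excluding the injection site and fiber tracts. Aim for four to six accepted mice per nucleus, show individual values, and budget for about a third missing the target. Keep the near misses, which reveal projections from neighboring structures.

Before the main series, have animal and biosafety approvals, written coordinates with explicit reference points, an agreed region list, file naming, backups and a shared log. Set injection acceptance criteria that are applied without seeing the projections. Include a check for infected cell bodies along adjoining fiber tracts, even when the site looks contained, since their axons would add false targets to your table. AAV1-Cre injected into the cerebellar nuclei, for example, can infect parabrachial neurons, probably by flowing along the superior cerebellar peduncle. Each surgeon should demonstrate accurate dye injections, and nuclei should be mixed across surgeons and staining batches so that handling differences cannot masquerade as anatomy.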